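Lock one part of a model at the wrong value, and the other parts move to compensate. Brain imagers do this when they explain prefrontal activity by the value of a choice and allow nothing for confidence. Since confidence accompanies both value and the activity, the value coefficient can come out too large.

Crystallographers do it when they assume that an enzyme holds the zinc they added, although it has kept manganese. Zinc has more electrons, so refinement reduces its occupancy to about four fifths. In each case the free quantity absorbs the error, in a direction that depends on how the fixed one enters the calculation.

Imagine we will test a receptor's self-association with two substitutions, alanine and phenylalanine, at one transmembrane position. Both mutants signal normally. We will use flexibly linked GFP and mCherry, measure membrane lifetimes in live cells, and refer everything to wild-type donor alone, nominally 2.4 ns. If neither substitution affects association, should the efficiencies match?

Notice that we have locked a number for samples in which we never measured it, so any discrepancy must go into the answer. The reference is our zinc, and efficiency our occupancy. With true FRET of 14%, a mutant whose baseline is 2.8 ns would read about zero. A shortened baseline would exaggerate association.

So they need not match. A distant mutation can shift donor-only lifetime that much while signalling stays normal, and another at the same position can leave it alone. We don't know why. Transfect all three receptors with and without matching acceptor, every session, and calculate each efficiency from that receptor's own two amplitude-weighted lifetimes.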